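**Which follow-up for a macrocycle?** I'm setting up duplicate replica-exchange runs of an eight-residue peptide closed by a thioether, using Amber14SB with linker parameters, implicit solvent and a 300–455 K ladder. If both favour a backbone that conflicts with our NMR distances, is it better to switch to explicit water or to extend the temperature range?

**Best answer.** Duplicates inherit the same limitations, so they can agree and both be wrong. Plankton feeding predictions can survive resampling of RNA reads yet reverse with another reference database, probably because database gaps look like silent genes.

Your duplicates inherit the same barriers. In head-to-tail rings, coupled ψ flips can keep Amber14SB runs stuck despite reaching 455 K, making a sampling failure resemble a solvent error. That is unconfirmed for thioether rings, but worth checking.

Extend the range first, leaving force field and solvent alone. Plot the disputed torsions and choose a ceiling that gives repeated two-way transitions. If trapping is responsible, the offending cluster should dwindle at 300 K. Cross-check with simulated tempering and, in another run, Amber96 ψ terms. Consider explicit water if the cluster still dominates with free crossings.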